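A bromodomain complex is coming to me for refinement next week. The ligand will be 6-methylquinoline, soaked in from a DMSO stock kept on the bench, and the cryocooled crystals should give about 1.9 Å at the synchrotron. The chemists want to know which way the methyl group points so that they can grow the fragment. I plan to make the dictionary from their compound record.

Is there any reason to distrust that record? The case I remember involves quinoline N-oxides. Their oxygen can appear on a ring carbon in a protein structure, and a dictionary made from the synthesized compound then holds the model in the wrong isomer while its geometry looks fine. With one of those, I would let omit density tell me where the oxygen belongs.

This ligand is a simple methylquinoline, though. Its nitrogen carries no oxygen, so there is none to migrate, and neither the bench storage nor the beam gives me grounds to build a quinolone alternative.

The work is therefore routine. I will refine the protein, inspect the difference density in the pocket and fit the ring, using the methyl bump and the surroundings of the nitrogen to choose its orientation. After refinement I will look over residual peaks, B-factors and contacts as I would for any fragment. I am going ahead with the recorded connectivity and will give the chemists the methyl direction from that fit.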